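A virologist naturally assumes that a mutant and its repaired control differ at just one gene. Yet purification and passage can fix other mutations, whose effects are then blamed on that gene. Checking the edited site misses them, and repeating the assay reproduces them. In general, verifying a stock's advertised change leaves the rest of it unknown.

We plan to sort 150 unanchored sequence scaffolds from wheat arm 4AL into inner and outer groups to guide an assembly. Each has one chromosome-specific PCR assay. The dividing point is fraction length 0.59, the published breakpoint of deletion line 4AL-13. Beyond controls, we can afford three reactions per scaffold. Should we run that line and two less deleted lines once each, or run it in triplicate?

Triplicates would rest every assignment on one stock's description. Any unlisted difference in that stock would then pass for a reproducible finding.

| Role | Virus pair | Wheat line |
|---|---|---|
| Advertised change | One edited gene | Everything beyond 0.59 lost |
| Limited check | Local sequencing | Chromosome banding |
| What escapes it | Other mutations | A reattached piece from near the tip |
| False conclusion | The gene causes the phenotype | Outer scaffolds belong in the inner group |

The analogy only prompts the question, but the extra piece in 4AL-13 is an established fact. Choose three lines, including one broken just beyond 0.59. Anything truly inside that boundary must survive both smaller deletions, so assign a scaffold to the inner group only when all three are positive. If 4AL-13 has it and the others lack it, place it by the others. Retest lone exceptions, and give a shared exception its own bin. Finally, work out what each line contains from all 150 patterns, and adopt the breakpoint order with the fewest contradictions, even if the published order differs.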